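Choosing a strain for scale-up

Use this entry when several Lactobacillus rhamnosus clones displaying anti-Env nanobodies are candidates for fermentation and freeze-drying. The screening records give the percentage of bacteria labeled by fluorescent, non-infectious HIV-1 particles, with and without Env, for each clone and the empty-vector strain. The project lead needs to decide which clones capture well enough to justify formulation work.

1. Do not reject clones on their ratio to Env-deleted signal. Those particles can out-stick Env-bearing ones, making useful clones appear weak.
2. Rescreen with 50 mM methyl-α-D-mannopyranoside in the binding buffer. Unlike albumin, it probably keeps producer-cell glycoproteins off bacterial lectins. Skip it for mannose-recognizing binders.
3. Include unsupplemented tubes, because validation is sparse. Env-deleted background should be several times lower with sugar, and capture should persist.
4. Advance clones by their Env-bearing signal above the empty-vector strain in sugar, because some nanobody-independent adhesion remains.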